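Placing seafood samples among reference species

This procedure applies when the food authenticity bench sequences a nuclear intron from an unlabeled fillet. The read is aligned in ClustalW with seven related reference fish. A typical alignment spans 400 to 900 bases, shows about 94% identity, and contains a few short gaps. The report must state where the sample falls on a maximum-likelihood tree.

1. Set gaps to missing data for placement. Scoring them with a column-based indel model looks more thorough, but ClustalW merges unrelated positions, which that model mistakes for shared descent. It can end up slightly less reliable.

2. Do not waive step 1 because identity is high. Damaging misalignment can leave identity and gap content almost unchanged. A narrow exception may occur when substitutions and gaps are each near 2%.

3. Choose afresh if relative branch lengths are requested, because indel modeling can still improve them. Check gap lengths first, since multi-base gaps are overcounted and erode that benefit.

4. Validate each reference panel, as this default has thin support beyond one model and aligner. Simulate families, discard their gaps, and realign with bench settings, matching the panel's identity and gap content afterward.

5. Analyze true and realigned versions both ways. Express correct-tree rates as 100 × (indel − missing) / max(indel, missing), with a bootstrap interval over trees. Follow the realigned figure, because real samples also pass through the aligner. A small margin cannot guarantee an individual placement.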